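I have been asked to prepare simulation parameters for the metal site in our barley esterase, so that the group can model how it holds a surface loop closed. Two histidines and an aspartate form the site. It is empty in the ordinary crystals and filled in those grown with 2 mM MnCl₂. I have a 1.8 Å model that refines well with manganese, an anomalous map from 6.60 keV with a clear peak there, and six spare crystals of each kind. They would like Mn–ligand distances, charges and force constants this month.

Every parameter depends on the element, and I have not established that yet. These ligands generally bind zinc more tightly than manganese, and zinc can arrive with reagents, labware or the protein. Even a site that needs MnCl₂ could hold mostly zinc. Adding a dataset below the Mn edge would not settle it, since an equal mixture still jumps about threefold. I need to measure this site across the zinc edge too.

First I will record emission spectra at about 12 keV from both kinds of crystal. These list candidates without locating them. I will scan each candidate's edge, including zinc regardless. Then I will collect low-dose anomalous data from one filled crystal at 6.50, 6.60, 9.60 and 9.70 keV, adding 7.07 and 7.17 keV if iron appears and bracketing any other candidate likewise.

My anomalous difference maps must share phases and resolution. Because heights in σ depend on noise, I will normalize to well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak, with f″(S) = 0.8 near the Mn edge and 0.4 near the Zn edge.

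Next I will fit A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q. In order of rising energy, f″ is 0.5, 3.9, 2.1 and 2.1 electrons for Mn, and 1.0, 1.0, 0.5 and 3.9 for Zn. Weak sulfur peaks and differing B-factors will make the answers rough. As a check, I will grow the same crystal form with 10 µM ZnCl₂ plus 1 mM MnCl₂ and see whether zinc's relative signal rises.

If only manganese jumps in adequate data, I can parameterize it. If both jump, our refined distances are averages over a mixture, so I will model each metal separately, without claiming which one binds in barley. Until then, any manganese parameters are provisional.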